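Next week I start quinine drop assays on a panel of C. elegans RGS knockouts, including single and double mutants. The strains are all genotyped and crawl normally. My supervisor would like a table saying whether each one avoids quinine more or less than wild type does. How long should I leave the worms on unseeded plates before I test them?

Use several waits, because "more or less" can flip with time. Single rgs-2 and rgs-3 mutants go from weak avoidance to hypersensitivity by around 30 minutes, whereas the double takes 45 to 60. Any one wait could mislabel a strain.

Schedule separate groups of every knockout at 10, 30, 45 and 60 minutes, each beside wild type, using buffer, 1 mM and 10 mM quinine. Tabulate the difference from wild type by dose and time. These timings are only provisional guides, so keep going past an hour if differences are still climbing.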